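Seeing an amino acid's peak grow after plasma is desalted, a hasty reader might conclude that more of it was recovered. Yet the mass spectrometer may simply detect it better, probably because sodium had been suppressing ion formation. In general, a signal reflects both the target and whatever enters the measurement with it.

Exercise

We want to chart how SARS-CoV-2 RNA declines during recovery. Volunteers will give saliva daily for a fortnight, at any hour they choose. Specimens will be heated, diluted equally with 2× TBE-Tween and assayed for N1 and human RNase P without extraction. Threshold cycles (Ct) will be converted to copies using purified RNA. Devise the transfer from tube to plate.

Solution

The design compares unpurified specimens whose background may change daily. Wherever background dampens a response, its fluctuations masquerade as changes in amount.

Viral RNA stands in for the amino acid, and salivary particles probably for sodium, though the chemistry differs. A debris-rich specimen could read low or negative, suggesting early clearance, followed by a false rebound the next day. No desalting cartridge is called for, since particles sink.

Mixing just before transfer can raise Ct and cause false negatives. Therefore mix in the buffer, leave every tube upright for at least five minutes, and move 5 µL of supernatant into 15 µL of master mix. The evidence across laboratories is mixed, so begin by comparing settled and resuspended portions of spiked saliva from several dozen donors.

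Settling won't rescue everything, and RNase P can look normal when N1 is lost. Before recording clearance, test a separately spiked aliquot, and extract RNA if the spike fails.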